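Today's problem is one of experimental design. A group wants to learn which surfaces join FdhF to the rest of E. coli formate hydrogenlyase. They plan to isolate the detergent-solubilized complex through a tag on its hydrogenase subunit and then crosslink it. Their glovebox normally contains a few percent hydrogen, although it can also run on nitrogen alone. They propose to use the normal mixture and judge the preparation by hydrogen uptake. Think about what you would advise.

I would send them to the bench. Their normal mixture produces a vigorous hydrogenase from which practically all FdhF has gone, leaving no junction to crosslink. In air, some FdhF stays bound. The price is an impaired [NiFe] site, more loss of the membrane arm, and activity down by a factor of about twenty. So air is the default for these contacts, and the glovebox is for hydrogenase activity and active-site structure.

You may be wondering about plain nitrogen. Since the likeliest reason for the loss is weaker binding in the reduced complex, leaving out hydrogen might help. To find out, share one batch of cells between air and hydrogen-free nitrogen, with identical lysis, timing and temperature. Measure activity and the ratio of FdhF to tagged subunit after gel filtration, confirming the co-eluting 80 kDa band by mass spectrometry.

Should nitrogen preserve both FdhF and high activity, they can scale up there. Should FdhF disappear under nitrogen too, they should crosslink the bench preparation and state that it was exposed to air.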